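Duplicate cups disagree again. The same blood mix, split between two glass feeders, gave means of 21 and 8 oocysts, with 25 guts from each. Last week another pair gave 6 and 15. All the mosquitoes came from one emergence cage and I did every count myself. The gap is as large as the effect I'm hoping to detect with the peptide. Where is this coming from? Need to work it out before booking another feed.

Most likely the two feeders aren't treating the blood alike, with temperature the first suspect. Oocyst counts are noisy enough that 25 guts can give a 1.5-fold gap by chance, but about 2.5-fold twice suggests a real cup effect. Bootstrap your existing gut counts to check, and see whether the low cup was the same feeder, last filled or on a different shelf.

1. One feeder may be running cool or hot. Feeders in series lose heat along the line, and air in a jacket restricts warming. Fill them with water and probe at the membrane over 20 minutes. Bleed the jackets, shorten or parallel the tubing, and aim for 37 °C within half a degree.
2. The mix may change between loadings, because cells settle and cooling activates gametocytes. Keep it at 37 °C, resuspend before each draw, and load equal volumes into prewarmed feeders within a minute or two.
3. The cups may be held differently. Temperature during the first night affects infection, and darkness around the feed can raise counts, at least in An. coluzzii, so ask whether the high cup was covered or shaded. Keep them side by side at 26 °C, equally dark from three hours before feeding until the next morning.
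4. Meal sizes may differ. Stretch membranes alike, feed for the same 15 to 20 minutes, and keep only fully engorged females. Fill cups in rotation, since the first mosquitoes caught may differ from the last.

You can check the first two without an infectious feed, using the probe and a mock loading with haematocrits from each portion. Rinse the feeders thoroughly too, as detergent residue can harm parasites.

Then run four to six identical control cups, recording feeder, loading order and position, and count them coded. If the scatter persists, design around it with three or four feeders per treatment, 15 to 20 guts each, and randomised assignments across at least three feeds. Analyse with cup and feed as random effects, because more guts from one cup cannot average out a feeder difference.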